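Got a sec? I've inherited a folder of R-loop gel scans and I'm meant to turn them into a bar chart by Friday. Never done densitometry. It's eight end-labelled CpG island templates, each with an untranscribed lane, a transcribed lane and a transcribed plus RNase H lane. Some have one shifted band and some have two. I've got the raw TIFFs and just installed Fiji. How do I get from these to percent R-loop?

Percent R-loop is the shifted signal divided by shifted plus unshifted signal in the transcribed lane, times 100. The RNase H lane checks that the shift is hybrid.

Open each raw TIFF and check that the bands aren't saturated. Draw a tall rectangle around the first lane, press 1, move it to each subsequent lane and press 2, then press 3 to plot. Close off each peak along its baseline with the line tool and click inside with the wand to get its area.

Add two shifted bands together if both fade with RNase H, and measure those same positions in the controls. The untranscribed lane should be near zero, so flag any that aren't. Report anything surviving RNase H as unconfirmed rather than subtracting it, since G-quadruplexes can sometimes protect real R-loops. That varies, and a longer digest would help check.

Plot one bar per template, adding error bars only if you have independent repeats.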